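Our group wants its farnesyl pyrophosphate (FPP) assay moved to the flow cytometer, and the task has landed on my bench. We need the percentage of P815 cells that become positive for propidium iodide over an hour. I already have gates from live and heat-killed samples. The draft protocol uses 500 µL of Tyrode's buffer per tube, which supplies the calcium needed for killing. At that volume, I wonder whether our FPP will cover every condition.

The draft's weak point is that FPP meets calcium straight away and can precipitate, in a tube just as in a well. I'll put washed cells in calcium-free saline with dye, add FPP, and wait 10 minutes. Then 10 µL of 100 mM CaCl₂ per tube gives 2 mM and starts my clock. I might need only a third as much lipid, or less, so I'll titrate from 6 to 30 µg/mL. Other buffer ingredients could explain some of that saving, which I'll check using saline tubes given calcium first.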